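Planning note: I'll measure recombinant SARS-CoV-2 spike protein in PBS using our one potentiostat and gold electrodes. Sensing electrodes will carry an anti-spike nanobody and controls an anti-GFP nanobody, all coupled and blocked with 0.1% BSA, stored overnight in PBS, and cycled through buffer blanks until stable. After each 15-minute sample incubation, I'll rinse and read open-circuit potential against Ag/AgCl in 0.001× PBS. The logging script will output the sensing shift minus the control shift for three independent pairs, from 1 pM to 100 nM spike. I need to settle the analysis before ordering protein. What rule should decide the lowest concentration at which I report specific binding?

The obvious rule is to take the first concentration at which the paired difference exceeds the blank mean by three standard deviations. That establishes specific binding only if the two surfaces respond equally to everything except recognition of spike.

Reference drift largely cancels if paired readings use the same reference and follow closely. With one potentiostat they may be sequential, but the buffer cycles should expose settling differences, provided the timing stays fixed. Charge screening is also a minor concern, since 0.001× PBS has a Debye length of roughly 24 nm, comparable to the size of spike.

The surfaces themselves are harder to dismiss. Two nanobodies can differ in charge, coupling density and the amount of BSA packed around them. They may therefore adsorb different amounts of spike nonspecifically, or convert equal adsorption into different voltages, especially in such dilute buffer. The resulting difference would grow with concentration and reproduce across all three pairs. Stable blanks cannot exclude it because they contain no protein. Spike could even move only the anti-GFP electrode, and the script would report that as a sensing response. Both individual shifts must therefore be saved.

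Specificity also needs a comparison on the same surface chemistry. Fresh anti-spike electrodes can receive the same series of spike preincubated with excess soluble anti-spike nanobody, referenced to blanks containing that nanobody alone. Epitope binding should disappear, whereas most nonspecific adsorption should persist. The protein order should allow for this series.

Subtraction alone leaves a material risk of reporting surface mismatch as binding. The reported value should be the lowest tested concentration at which all three differences exceed the blank mean by three standard deviations in a consistent direction, the shift arises on the sensing electrode, and competition removes most of it, with higher concentrations also passing. A signal that survives competition should not be reported as specific.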